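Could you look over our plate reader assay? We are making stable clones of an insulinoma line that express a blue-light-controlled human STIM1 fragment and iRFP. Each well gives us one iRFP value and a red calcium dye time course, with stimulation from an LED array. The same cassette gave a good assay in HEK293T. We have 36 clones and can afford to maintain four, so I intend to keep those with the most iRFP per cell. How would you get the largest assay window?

A STIM1 actuator that uses only the cell's native Orai can produce less calcium entry when there is more of it. This can happen in a β-cell line despite dependable performance in HEK293T, and averaging a clone over a well does not remove it. Your four brightest clones could be among your weakest, so measure function before discarding any.

1. Plate all 36 in replicate at similar density, including those barely above background. Include parental cells, and normalize iRFP to cell number.
2. Prepare comparison cells expressing the actuator and human Orai1 from one transcript, sorted into low, middle and high iRFP pools. A fly actuator with fly Orai is a faster alternative, but a human and fly mixture will not work.
3. Protect the plates from blue and ultraviolet light, and read the red dye before stimulation to obtain F0. Avoid Fura-2 here, because its excitation can trigger the actuator.
4. Illuminate, subtract background and calculate (F − F0)/F0 at an identical delay for every well. Try 100 seconds for the human construct or 15 seconds for the fly pair, then refine from the kinetics.
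5. Graph response against iRFP per cell, keeping silent clones. Use one point per clone, examine the shape and apply a two-sided correlation test.
6. Graph baseline signal per cell the same way, since elevated resting calcium narrows the window. To check for leak, stain a dark-fixed plate for nuclear NFAT.
7. If brighter clones respond less, keep dimmer ones that perform well or move to the Orai1 cassette. Confirm that its high pool responds strongly. Comparable responses in all three pools count as success. Keep expression moderate, particularly with the fly pair, which leaks more at high levels.

If the assay is meant to probe native Orai, choose the dim clones and add no channel. The inverse trend is known from just one line, and clones may differ in their own Orai, so let your graph decide.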